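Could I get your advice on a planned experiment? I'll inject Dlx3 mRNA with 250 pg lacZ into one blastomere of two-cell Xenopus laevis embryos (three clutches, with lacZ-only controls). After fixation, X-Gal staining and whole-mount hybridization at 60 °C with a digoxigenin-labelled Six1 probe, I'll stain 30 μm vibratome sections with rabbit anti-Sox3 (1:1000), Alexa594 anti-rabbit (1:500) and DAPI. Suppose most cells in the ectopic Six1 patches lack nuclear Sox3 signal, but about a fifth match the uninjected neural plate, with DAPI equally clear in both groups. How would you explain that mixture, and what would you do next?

I'd start with what differs between the patches and your reference tissue besides Dlx3. The patches contain in situ precipitate and often X-Gal product, whereas the uninjected neural plate has neither. Both absorb light, so the loss wouldn't cancel, and heavily stained cells could look falsely Sox3-negative. However, enough precipitate to erase a full-strength Alexa594 signal should also noticeably dim DAPI. The wavelengths aren't attenuated identically, but equally clear DAPI in both groups, with some patch cells at full Sox3 brightness, makes masking unlikely.

Could the positive fifth instead reflect secondary antibody sticking to processed tissue? It would have to produce nuclear staining as bright as the neural plate in some cells while sparing their identically treated neighbours. Background is usually diffuse or associated with yolk and section edges, so that fits poorly. Likewise, epitope damage at 60 °C should affect both sides alike.

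I would therefore read the mixture as real: most ectopic Six1 cells lack detectable Sox3, while a minority express it. The likeliest cause is uneven inheritance of the injected mRNA. Within the neural plate, cells receiving enough Dlx3 would lose Sox3, while those receiving little would keep it, either expressing Six1 as well or lying intermingled with cells that do. Persisting Sox3 protein could contribute, and because some placodal ectoderm normally expresses both genes, double-positive cells needn't be neural.

Next, I'd inject tagged Dlx3, or co-inject a nuclear tracer detectable by antibody, and score its level against Sox3 nucleus by nucleus in confocal sections, with fluorescent Six1 detection. Record where each patch lies relative to the neural plate border. I expect the Sox3-positive cells to have the least Dlx3. If they have just as much, examine a later stage to distinguish slow Sox3 loss from stable, placode-like coexpression.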